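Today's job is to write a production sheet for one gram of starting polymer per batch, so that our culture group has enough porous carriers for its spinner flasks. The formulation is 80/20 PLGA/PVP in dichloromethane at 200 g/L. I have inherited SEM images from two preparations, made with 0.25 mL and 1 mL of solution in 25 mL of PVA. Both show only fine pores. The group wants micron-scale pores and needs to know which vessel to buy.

Images like these arise as droplets lose dichloromethane to the bath and harden, and the PVP leaves holes when washed out. Very quick hardening may freeze the PVP domains while they are tiny, and slow hardening may let PVP escape. That explanation is untested, but fine pores can come from either too little oil or too much.

My inherited preparations are at 1% and 4% v/v. I could easily conclude that bath volume is unimportant and choose the smallest vessel. Yet they straddle the narrow peak, around 2–2.5%, beyond which pores fall away by 3%. Sizing the bath to stay below solvent saturation, roughly 1–1.5%, would miss it too.

I therefore need to settle the ratio before choosing the vessel.

1. I will put 0.375, 0.5, 0.625 and 0.75 mL of our solution into separate 25 mL baths of 0.5% w/v PVA, covering 1.5% to 3%.
2. I will homogenize each for one minute at the same speed, within 10,000–13,000 rpm, and evaporate overnight at room temperature.
3. I will freeze-dry, wash out the PVP, and sieve between 40 and 100 µm.
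4. I will check PVP removal by FTIR and measure pores on several particles per batch by SEM.
5. I will calculate bath volume as oil volume divided by the best ratio. One gram at 200 g/L needs 5 mL, so 2% means 250 mL and 2.5% means 200 mL, plus headspace.
6. If the group wants still larger pores, I will hold the ratio and increase the PVP share. I won't count on etching to repair a wrong ratio.

The sheet will provisionally say 5 mL into 250 mL. Support for this window is limited, and a bigger vessel changes mixing and evaporation, so I will repeat the ratio comparison at full scale in borrowed glassware before we buy.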